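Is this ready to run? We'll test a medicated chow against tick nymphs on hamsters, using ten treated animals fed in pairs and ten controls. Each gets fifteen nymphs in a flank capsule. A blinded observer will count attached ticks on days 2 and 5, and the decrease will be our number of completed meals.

Your endpoint treats a net change as a one-way flow, although movement in the other direction can cancel it. Yeast protein aggregates offer an example: they can release protein without raising the soluble amount, because they keep capturing it too.

Here, a nymph first noticed on day 5 would cancel one that fed and left, while poisoned nymphs may remain anchored. With larvae, this subtraction overstates efficacy, and microscopy misses many feeders. Nymphs are easier to see, so I suspect the bias but cannot give its size.

Before starting, make recovered replete ticks your endpoint. House infested hamsters individually over water and search twice daily until feeding ends. Calculate the percentage reduction from the control mean, then again for ticks that molt to adults. Keep records and plasma drug measurements by hamster, since one poorly dosed animal could account for all survivors. Compare each catch with its fall in attachment: a larger catch would show that subtraction misses meals. Never claim complete control from steady counts alone.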